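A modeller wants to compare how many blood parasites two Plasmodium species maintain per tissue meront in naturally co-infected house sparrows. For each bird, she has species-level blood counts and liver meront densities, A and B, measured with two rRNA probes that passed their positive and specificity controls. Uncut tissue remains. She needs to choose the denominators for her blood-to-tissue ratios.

Let the true densities be X and Y. The probes detect fractions p and q, so A = pX and B = qY. Her comparison is therefore distorted unless p = q, which those controls never established.

Because detection can vary between birds, stain an adjacent section from each with a genus probe. Assuming it detects essentially all meronts and only these species occur, its density is G = X + Y. Since X ≥ A and Y ≥ B, it follows that A ≤ X ≤ G − B and B ≤ Y ≤ G − A, before sampling error.

Report any shortfall, G − A − B, as unassigned, and calculate her ratios at both extremes.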